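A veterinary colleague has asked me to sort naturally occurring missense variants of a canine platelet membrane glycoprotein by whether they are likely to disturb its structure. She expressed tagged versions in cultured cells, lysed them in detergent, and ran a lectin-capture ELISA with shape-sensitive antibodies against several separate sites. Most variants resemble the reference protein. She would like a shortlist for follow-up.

If I simply shortlisted the ELISA failures, I could clear variants that are badly affected in the membrane. Her plates show only what survived extraction and stuck to lectin. That might be a favorable subset, or detergent might change which epitopes are exposed. I can't tell from these readings.

First I'll ask for her wild-type titrations, since too much lysate or antibody could hide partial losses. With readings in the linear range, I can calculate 100 × (variant − mock)/(wild type − mock). Variants with under about 40% of the reference tag signal go into a separate low-expression group. The others get a possible-misfolding flag if every conformational antibody comes in below 50%.

The real work is then to stain fixed, permeabilized cells and apply that same rule by flow cytometry. I'll titrate for this too, looking for signal above five times background. Her normal-looking variants have to go in, or I could never discover a false reassurance. If antibody is short, I'll make sure the sample covers buried and conserved positions.

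My table will have three categories: retained in both, impaired in both, and format-dependent. Replicates should show which differences are just wobble around 50%. I'll also arrange it by domain, because disagreement could be large in one place and negligible elsewhere. I know of no basis for predicting its size in this protein.

Flow doesn't automatically win a dispute. For discordant variants I'll measure surface delivery and perhaps adhesion, though poor adhesion could have causes other than misfolding.

An unflagged variant below 25% for one antibody and above 75% for noncompeting ones gets noted as a candidate epitope change. I'll check any available structure in case that residue props up the site from underneath.

If she needs something today, I'll tell her that most variants kept antibody binding once solubilized and lectin-captured, and that their structural effects remain unresolved.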